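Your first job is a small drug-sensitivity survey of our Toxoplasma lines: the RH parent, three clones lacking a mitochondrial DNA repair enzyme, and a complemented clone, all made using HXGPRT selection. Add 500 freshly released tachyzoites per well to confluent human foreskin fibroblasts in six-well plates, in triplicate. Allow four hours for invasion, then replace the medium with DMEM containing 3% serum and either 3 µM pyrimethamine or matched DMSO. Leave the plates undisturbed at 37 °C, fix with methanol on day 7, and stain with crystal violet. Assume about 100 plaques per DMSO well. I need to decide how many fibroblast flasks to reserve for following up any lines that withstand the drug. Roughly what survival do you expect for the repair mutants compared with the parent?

I start with the parent. Pyrimethamine inhibits the parasite's dihydrofolate reductase, and 1 µM is the usual concentration for selecting against sensitive RH, so 3 µM for a week should prevent plaques. The four hours without drug allow invasion, but a visible plaque needs repeated rounds of replication and lysis.

Could the engineered lines already be resistant? They would be if they carried the mutant DHFR-TS marker, but they were made with HXGPRT selection, which acts through purine salvage and gives no protection against an antifolate. That applies to the complemented clone too.

Could the repair defect generate resistant mutants? DHFR-TS is encoded in the nucleus, so faulty mitochondrial repair has no direct route to changing it. I am also challenging only 1,500 parasites per line, of which about 300 would form plaques. Even a large rise in nuclear mutation rate would be very unlikely to supply a resistant founder in so small a sample. If the mutants instead grow slowly, I would expect smaller control plaques, with no ability to expand under the drug. Nor should the medium rescue them, since Toxoplasma lacks thymidine kinase and cannot bypass the block by salvaging thymidine from serum.

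The mutants might be more sensitive than the parent, but I could not see that at a dose that already stops the parent completely. Zero plaques against about 300 in the controls would place survival below roughly 1% for each line, without ranking them.

I therefore expect essentially 0% survival for all three repair mutants, the same as for the parent and the complemented clone, with intact monolayers in the drug wells. I am very confident of that, and I would reserve no extra flasks for resistant lines.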